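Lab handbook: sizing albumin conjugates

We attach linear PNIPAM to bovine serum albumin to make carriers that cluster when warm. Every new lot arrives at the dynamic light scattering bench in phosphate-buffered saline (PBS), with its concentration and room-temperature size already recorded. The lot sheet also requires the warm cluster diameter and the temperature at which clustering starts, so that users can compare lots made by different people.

1. Match concentrations between lots, because concentration can alter globule size. Take five readings at 25 °C.
2. Heat straight to 60 °C at 10 °C/min or faster, logging the rate the sample achieves. This matters most: uncrosslinked PNIPAM gives larger clusters when warmed slowly, so identical lots can look different under different programmes.
3. Wait about 30 seconds, then promptly take five readings. In PBS, aggregation can continue for hours, so do not wait for a plateau.
4. Run a control in water to help identify growth caused by salt. Even there, a long hold will not erase the effect of heating rate.
5. Cool to 25 °C and check recovery before repeating, aiming for three to five cycles. Precipitates formed in salt may need prolonged cold storage to redissolve.
6. Find the onset separately, using 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. Expect a larger final diameter from this slower run.
7. Enter the diameter from step 3 with its heating rate, medium, distribution weighting and time since heating, because each affects the number.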